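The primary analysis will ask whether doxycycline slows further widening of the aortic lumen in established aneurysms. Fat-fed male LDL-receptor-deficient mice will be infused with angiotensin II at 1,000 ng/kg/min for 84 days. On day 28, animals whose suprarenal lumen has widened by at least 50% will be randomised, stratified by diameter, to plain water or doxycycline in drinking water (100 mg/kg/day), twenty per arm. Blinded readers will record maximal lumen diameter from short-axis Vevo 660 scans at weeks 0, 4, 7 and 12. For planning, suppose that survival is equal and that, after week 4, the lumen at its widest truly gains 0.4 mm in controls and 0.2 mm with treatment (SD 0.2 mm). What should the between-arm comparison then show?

Maximal lumen diameter omits wall thickness, mural thrombus and aneurysm length, all of which can change during angiotensin II infusion. That would matter for a claim about overall aneurysm size. Here, however, both the question and the assumed effect concern the lumen at its widest, which is what the scans measure, so the omission does not bias the comparison.

Measurement error could blur a 0.2 mm effect. If the stated SD excludes it, a rough error of 0.1 mm on each change would raise the SD only from 0.20 to 0.22 mm. With blinded readers, this costs a little precision without shifting the expected difference.

With twenty animals per arm and an SD of 0.2 mm, the standard error of the difference is 0.2 × √(2/20), or 0.063 mm, giving t of about 3.2 on 38 degrees of freedom.

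The comparison should therefore show about 0.2 mm less lumen widening with doxycycline between weeks 4 and 12, a halving of growth. An observed difference of that size would have a 95% confidence interval of about 0.07 to 0.33 mm and p near 0.003. Power at two-sided 5% significance is about 87%, or somewhat less with added reading error or deaths.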